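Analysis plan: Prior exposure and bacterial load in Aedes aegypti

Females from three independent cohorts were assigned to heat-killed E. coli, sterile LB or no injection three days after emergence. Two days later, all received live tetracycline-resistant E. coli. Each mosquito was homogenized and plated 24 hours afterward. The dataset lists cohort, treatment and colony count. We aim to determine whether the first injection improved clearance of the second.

Analyze the three groups as designed, with heat-killed bacteria as the main treatment. Killed inocula can give misleading negatives when injected into larvae and tested in adults, probably because the stimulus does not persist across metamorphosis. These females were already adults at first exposure, so that reason for adding live-bacteria and bead groups does not apply.

We will model log10(load + 1) by treatment, with cohort as a block. We will report the killed-versus-LB contrast with its confidence interval, and read it as this preparation's effect over a two-day interval.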